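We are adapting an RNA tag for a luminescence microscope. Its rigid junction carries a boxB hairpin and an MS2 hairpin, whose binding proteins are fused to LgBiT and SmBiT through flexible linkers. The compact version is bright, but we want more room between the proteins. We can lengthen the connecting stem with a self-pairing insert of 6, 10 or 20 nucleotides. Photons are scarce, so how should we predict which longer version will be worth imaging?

Light appears only when the two enzyme halves meet. On a rigid scaffold, that depends on which way the hairpins face as well as how far apart they sit.

Each base pair added between them contributes about 33 degrees and 0.28 nm. A self-pairing insert supplies both strands, so n added nucleotides make about n/2 pairs:

Rotation ≈ (n/2) × 33 degrees.

Extension ≈ (n/2) × 0.28 nm.

The inserts therefore give about 100, 165 and 330 degrees. Multiplying nucleotides directly by 33 would favor the 10-nucleotide insert as a full turn, when it actually points the proteins apart. Expect it to be near background, even with flexible linkers. The 20-nucleotide insert nearly restores the original orientation, and its extra 2.8 nm should only reduce signal. It is the best candidate.

This conversion is inferred from one scaffold family, so fold each complete tag and recount its pairs. Then measure a series spanning at least 20 added nucleotides at matched RNA amounts, relative to reporter without RNA. A trough followed by recovery supports rotation, since distance alone predicts a steady decline.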